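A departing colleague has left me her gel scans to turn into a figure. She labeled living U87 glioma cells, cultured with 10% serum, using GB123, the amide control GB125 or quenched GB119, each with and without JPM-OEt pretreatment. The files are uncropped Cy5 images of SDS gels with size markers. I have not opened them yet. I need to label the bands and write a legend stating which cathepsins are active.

These images come from probe that met the medium before it met any cell. Some will have reacted with cathepsins through its warhead. Non-quenched probe can also label serum albumin without the warhead, and any albumin carried into the lysate keeps that fluorescence through SDS-PAGE. I cannot call something an enzyme just because it glows on a denaturing gel.

I will look first at 66 kDa, where I anticipate an intense band for both GB123 and GB125, unchanged by inhibitor, and a dim one for GB119. That would give me no reason to suspect she mislabeled her samples.

Next I will examine 24–35 kDa, marking as cathepsins only bands lost with JPM-OEt and absent with GB125, and measuring each separately. Missing cathepsin B in the GB119 lane would not establish that it is inactive.

I will leave the upper band visible and call it probable albumin. The published support is slim, so I could check its origin by running probe mixed with cell-free complete medium beside a lysate.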